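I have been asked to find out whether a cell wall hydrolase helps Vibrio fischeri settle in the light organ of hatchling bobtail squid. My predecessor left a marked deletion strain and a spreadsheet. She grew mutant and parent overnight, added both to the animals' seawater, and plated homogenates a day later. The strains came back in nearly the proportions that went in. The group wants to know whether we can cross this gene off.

Wall mutants can be deformed while dividing yet look normal once growth stops. Her overnight cells may therefore have passed the squid's first defenses in their sturdiest form. I cannot count on growth in the animal to expose a weakness, since division might resume only somewhere sheltered.

What I need most is a second competition, with both strains growing exponentially, run beside a stationary repeat. I will pick harvest times from each strain's growth curve and examine length, width and branching in the actual inocula. Handling and viable dose must match, and I will calibrate by plating because odd shapes distort optical density.

For each squid, I will divide the recovered mutant-to-parent ratio by its own inoculum's plated ratio, then compare the logs of these competitive indices between groups. Competing the same mixtures in broth will reveal any general growth cost.

The evidence for such masking is thin and comes from the gut, so squid may differ. If both indices sit near one, I will report little contribution at one day. Until then, her result covers stationary cells only, and the gene stays on our list.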